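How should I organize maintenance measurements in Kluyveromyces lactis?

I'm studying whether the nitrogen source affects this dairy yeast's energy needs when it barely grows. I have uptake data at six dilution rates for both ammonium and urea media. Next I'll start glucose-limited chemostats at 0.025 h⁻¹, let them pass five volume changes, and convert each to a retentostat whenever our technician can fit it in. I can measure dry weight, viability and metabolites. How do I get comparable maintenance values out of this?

Your data will come from cells adjusting to a steadily shrinking ration, as the filter lets biomass build up on a constant feed. Time spent in the preceding chemostat can affect that adjustment. Five volume changes replace the medium, but they don't make cultures interchangeable, even if the wait is too short for a mutant takeover.

In recombinant Komagataella phaffii, around a week of extra waiting can almost double maintenance and depress survival and biomass yield. That rests on one strain at one dilution rate, and the cause is unknown. For your yeast, match durations as a precaution without assuming the same size.

First, give the chemostat a deadline as well as a minimum. Multiply dilution rate by hours to get volume changes. About seven, just under twelve days for you, is a reasonable starting choice, provided you confirm steady state.

Second, agree on switch dates with your technician and work backward, allowing identical time for both media. If availability is doubtful, postpone inoculation.

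Third, keep any overdue run out of the pooled result, and tentatively expect higher maintenance and lower viability from it. Replicating at least two durations in one medium will show what delay you can accept.

Fourth, fit each biomass curve with qS = μ/YXS + mS + qP/YPS. Uptake qS and production qP are per viable biomass, μ is growth rate, mS is maintenance, and the Y terms are maximum biomass and product yields. Track viability throughout and model death, since the filter keeps dead cells too.

Finally, predict the curves from your chemostat data. For each medium, regress product-corrected uptake on growth rate across sliding sets of three dilution rates, and use the parameters where they settle. If death and production are negligible, viable biomass should approach perfusion rate times feed glucose concentration divided by mS. When a run falls short, check its chemostat duration, filter integrity and feed before blaming the nitrogen source.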